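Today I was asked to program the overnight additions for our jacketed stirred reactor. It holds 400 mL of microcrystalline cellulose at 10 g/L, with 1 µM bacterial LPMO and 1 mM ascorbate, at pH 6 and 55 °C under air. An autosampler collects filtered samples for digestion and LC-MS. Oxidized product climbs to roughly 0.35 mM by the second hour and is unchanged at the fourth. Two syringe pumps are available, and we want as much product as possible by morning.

I should plan on pumping in only fresh copper-loaded LPMO, another 1 µM, and confirm that choice on a side sample first.

Filling the second syringe with ascorbate feels natural after four warm, aerated hours. Yet at roughly one ascorbate per cut, our soluble product explains about a third of the supply. Even with other losses, the enzyme may have died with reductant and cellulose to spare. A second millimolar dose could then cut the overnight yield, probably through excess peroxide attacking the replacement enzyme. That mechanism is inferred, and the penalty varies between enzymes.

For the check, I'll draw five aliquots of stalled slurry. One stays untouched, and the rest get original doses of LPMO, ascorbate, LPMO with ascorbate, or cellulose with ascorbate. They need about 20 hours at reactor temperature with air, followed by our normal analysis and a dilution correction.

A restart with LPMO alone, and none without new LPMO, points to inactivation. The second pump stays off unless the combination outperforms LPMO by itself.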